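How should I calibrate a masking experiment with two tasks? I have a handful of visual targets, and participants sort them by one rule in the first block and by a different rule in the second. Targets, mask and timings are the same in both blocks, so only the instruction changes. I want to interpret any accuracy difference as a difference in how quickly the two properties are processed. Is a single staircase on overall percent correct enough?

Best answer: No, because that staircase cannot tell you whether some targets disappear more often than others. When the frequently hidden ones belong together under one rule, "I saw nothing" becomes evidence for that category. A rule that separates them gets no benefit, and the difference looks like faster processing.

Calibrate each target's visibility instead. Collect yes/no detection responses with your mask, its position jittered, on an equal mix of target and blank trials. Cover intervals from guessing to perfect performance. Work out d′, the z-transformed hit rate minus the z-transformed false-alarm rate, separately by participant, target and interval, with bootstrap error bars.

Concentrate on the middle of the range. Strengthen or replace targets that fall behind, or change the mask, then remeasure. For two equally common categories, guessing can add up to a quarter of their difference in probability of being seen, so keep that well below your expected effect. Targets may end up with different contrasts, but each keeps its own under both rules.

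This fix is logical but not yet tested, so recheck detection during the real experiment.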